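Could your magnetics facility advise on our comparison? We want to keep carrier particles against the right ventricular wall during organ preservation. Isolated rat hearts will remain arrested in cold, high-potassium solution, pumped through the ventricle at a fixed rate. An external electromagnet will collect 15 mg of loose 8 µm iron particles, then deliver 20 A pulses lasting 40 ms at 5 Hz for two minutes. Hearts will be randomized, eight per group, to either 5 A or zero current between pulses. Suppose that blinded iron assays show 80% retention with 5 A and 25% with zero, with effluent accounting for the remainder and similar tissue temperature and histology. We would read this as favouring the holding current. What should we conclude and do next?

Magnetic capture works while attraction and wall friction resist the flow, so the timing is the place to begin. A 40 ms pulse at 5 Hz leaves a 160 ms gap. Iron particles generally keep little magnetization once the field is removed, so at zero current they are largely free to wash away for four fifths of each cycle. A holding current should help, and your result points that way.

Could the current be acting through the heart instead? In a beating preparation, tugging particles against the wall might trigger contractions, and a steady pull could alter that stimulus and hence the washout. These hearts are cold and depolarized by potassium, however, and a pump fixes the flow. That explanation does not survive.

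Heating is another candidate. Coil dissipation follows the square of the current, whose average rises from 80 to 100 square amperes with the hold. That is a quarter more heat, but tissue temperature and histology are similar, so there is no sign that warming or injury made the wall stickier.

What about the measurement? Native tissue iron should be tiny beside a 15 mg dose, and the groups differ by about 8 mg. The effluent closes the balance, while randomization and blinding make allocation or reading bias unlikely. Some particles could lodge among the trabeculae, but both groups share that anatomy and the same collection step. Any extra clumping under the holding field is part of how it retains loose iron, and delivery through the cavity gives little reason to suspect capillary plugging.

Finally, the hold doubles the mean current from 4 A to 8 A. That would matter if you claimed this was the most efficient waveform. You are asking whether adding current between these pulses improves retention, which is exactly the comparison you made.

I am confident in your reading for this flow rate and these two minutes of pulsing. Adopt the 5 A holding current and carry on with the preservation work.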